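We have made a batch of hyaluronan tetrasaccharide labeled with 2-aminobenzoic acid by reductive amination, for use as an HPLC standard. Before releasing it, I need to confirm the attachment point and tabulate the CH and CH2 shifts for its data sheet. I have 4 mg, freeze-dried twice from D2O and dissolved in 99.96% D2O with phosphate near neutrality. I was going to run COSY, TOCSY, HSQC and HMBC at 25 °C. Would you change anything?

Your conditions are suitable as they stand. The pH of this conjugate needs special attention when someone wants restraints from both the aniline NH and the amide NH of the opened GlcNAc. That work is done in H2O and warrants screening up to about pH 10, since the best value may lie near 9.4. In your D2O sample both sites carry deuterium, and everything you need comes from carbon-bound protons, so there is no NH signal to rescue.

Start with a 1D spectrum to check purity. Trace each residue with COSY and TOCSY, then assign the attached carbons by HSQC, preferably with multiplicity editing. The former anomeric carbon of the labeled GlcNAc should now appear as a nitrogen-bound CH2, and the reducing-end alpha and beta anomeric signals should be gone. To establish the attachment, look for an HMBC correlation from those CH2 protons to the aromatic carbon bearing the nitrogen. Put the solvent, buffer, meter reading, temperature and shift reference on the data sheet so that later batches can be compared.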